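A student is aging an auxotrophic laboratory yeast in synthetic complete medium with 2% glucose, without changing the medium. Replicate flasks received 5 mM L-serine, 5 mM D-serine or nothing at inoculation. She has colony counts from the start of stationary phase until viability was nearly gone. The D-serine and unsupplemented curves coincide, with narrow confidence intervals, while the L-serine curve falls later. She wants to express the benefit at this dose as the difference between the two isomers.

Colony counts, corrected for dilution and divided by the initial count, estimate the fraction surviving. The area under that curve estimates a flask's mean lifespan.

Let U be mean lifespan without supplement. Let d be any change caused by D-serine, and s the further advantage of supplying the L form. The supplemented means are then:

D = U + d

L = U + d + s

Subtracting gives L − D = s, whereas the total benefit is L − U = d + s. The isomer difference therefore equals the total benefit when d is negligible.

That condition can fail at roughly 10–30 mM in this medium, where D-serine prolongs survival despite being unable to replace the nutrient. Here, however, the dose is 5 mM, at which no D effect is expected, and her unsupplemented flasks confirm that d is approximately zero.

She can proceed as intended. She should calculate the area for each flask, subtract the D average from the L average, and give a confidence interval based on variation among flasks. That difference estimates the full benefit at 5 mM.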